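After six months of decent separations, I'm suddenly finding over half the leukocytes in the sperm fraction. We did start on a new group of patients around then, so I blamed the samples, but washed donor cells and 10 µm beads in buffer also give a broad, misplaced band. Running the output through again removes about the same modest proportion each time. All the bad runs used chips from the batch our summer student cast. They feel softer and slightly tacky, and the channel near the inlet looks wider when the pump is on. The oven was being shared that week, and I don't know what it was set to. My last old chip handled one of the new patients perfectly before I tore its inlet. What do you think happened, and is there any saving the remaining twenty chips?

The PDMS is almost certainly undercured, either from a cool oven or from too little or poorly mixed curing agent. Soft channels bulge under pressure, which shifts and broadens the band on every pass. The beads and your old chip clear the patients.

The chips may well be savable. Remove the tubing from two or three, dry them, and bake overnight at 80 °C, checked with your own thermometer. Once they cool, run 10 µm beads at your normal flow rate.

- If they firm up and focus properly, bake the rest. Bead-test each one, and confirm the batch with donor cells before using patient samples.
- If they stay soft or tacky, the mix was probably wrong, and more heat won't help. Recast them.
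- If they firm up but still focus badly, the channels are probably deformed or partly unbonded, which also means recasting.

I wouldn't compensate by slowing the pump, since that also weakens focusing.

Pour a few replacements today in case the rescue fails. Weigh out 10:1 base to curing agent, mix for three minutes, degas, and cure at a verified 65 °C for at least four hours. Check the master for sticky residue first, and keep your torn chip as a reference for how firm they should feel.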